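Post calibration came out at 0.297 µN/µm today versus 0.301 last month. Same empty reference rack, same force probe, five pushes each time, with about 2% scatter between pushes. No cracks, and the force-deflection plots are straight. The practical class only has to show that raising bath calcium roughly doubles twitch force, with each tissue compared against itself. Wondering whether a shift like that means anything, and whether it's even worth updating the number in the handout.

That shift doesn't mean anything in practice. It's about 1.3%, and with 2% scatter and five pushes each time, the uncertainty on the difference is also about 1.3%. With straight plots and no cracks, your posts are behaving just as they did last month.

I'd leave the handout alone, or write 0.30 µN/µm next time you edit it, which covers both readings. Each tissue is compared against itself, so stiffness cancels out of the ratio and the students will get the same fold change with either number. Just log today's value and go ahead with the class.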